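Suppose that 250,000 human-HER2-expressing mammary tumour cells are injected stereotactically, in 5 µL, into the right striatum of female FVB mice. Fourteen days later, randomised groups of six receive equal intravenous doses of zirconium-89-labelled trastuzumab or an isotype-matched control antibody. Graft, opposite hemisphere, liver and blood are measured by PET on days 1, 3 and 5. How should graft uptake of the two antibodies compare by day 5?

Both antibodies will enter the graft through leaky tumour vessels. The needle track could add some leakage, but a small injection injury should have largely resealed after 14 days, and both groups had the same surgery, so any residual leak cannot account for a difference between them. What separates the antibodies is retention. Trastuzumab binds HER2 and is internalised, leaving zirconium-89 trapped in the cells, whereas the control accumulates only passively and should level off or decline as blood activity falls. The opposite hemisphere should remain low in both groups. By day 5, graft uptake should be clearly higher with trastuzumab, roughly severalfold, with the excess reflecting HER2-specific binding.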